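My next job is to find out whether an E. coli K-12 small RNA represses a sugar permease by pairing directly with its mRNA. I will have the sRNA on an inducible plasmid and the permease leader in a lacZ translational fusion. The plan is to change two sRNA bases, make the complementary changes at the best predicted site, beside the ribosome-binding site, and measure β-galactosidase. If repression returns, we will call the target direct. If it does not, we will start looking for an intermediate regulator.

I trust the first half of that decision, but the second is too quick. When the same sRNA bases match two places in an mRNA, repairing only the favourite can fail even though pairing is direct. That is what happens with one plasmid-overexpressed OxyS mutant and nusG translational reporters. Either single repair leaves some repression by wild-type OxyS, while repairing both sites hands control to the mutant. Probably both sites pair, so one repair leaves a duplex broken. The effect is established only for that case, so I need to test whether my permease behaves the same way.

I will begin with the planned fusion, and stop if it switches cleanly. By a switch I mean that the altered fusion responds only to mutant sRNA and the original only to wild-type. If rescue fails, I will work through these steps.

1. I will check on a northern blot that the mutant sRNA accumulates. If it does not, I will redesign it, since no target change can rescue an absent RNA.
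2. I will search the neighbouring sequence, including upstream of the ribosome-binding site, for another match to the segment I mutated, using its wild-type sequence.
3. If there is one, I will build two more fusions, one compensated there alone and one compensated at both sites. The combined fusion is the one I must not skip.
4. I will assay all four fusions with empty vector, wild-type sRNA and mutant sRNA, which makes twelve strains.
5. I will divide each fusion's empty-vector activity by its activity with each sRNA to get fold repression. Leader mutations can shift basal expression, so every fusion needs its own baseline.

If nothing switches, I will leave pairing unresolved, examine sRNA levels, leader folding and indirect regulation, and try another compensatory pair at the top site. If any altered fusion switches, I will report direct pairing, without taking a combined rescue as proof of two binding sites.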